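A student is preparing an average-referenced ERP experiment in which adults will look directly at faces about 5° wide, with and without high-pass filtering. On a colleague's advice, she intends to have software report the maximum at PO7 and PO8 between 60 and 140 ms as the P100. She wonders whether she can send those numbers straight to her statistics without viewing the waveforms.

**1. Are her electrodes sensible?**

Yes. Such high-pass faces can evoke a negative peak at O1, O2 and Oz, so both conditions belong at PO7 and PO8.

**2. Can she skip looking?**

No. Outcomes differ among labs, so she must confirm a positive peak in each condition. Averaging conditions together can disguise opposite polarities.

**3. Can she trust her window?**

She must check that too. The high-pass P100 may be earlier or later, and smaller or larger. She should use one window enclosing both peaks, stretching beyond 140 ms if needed.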